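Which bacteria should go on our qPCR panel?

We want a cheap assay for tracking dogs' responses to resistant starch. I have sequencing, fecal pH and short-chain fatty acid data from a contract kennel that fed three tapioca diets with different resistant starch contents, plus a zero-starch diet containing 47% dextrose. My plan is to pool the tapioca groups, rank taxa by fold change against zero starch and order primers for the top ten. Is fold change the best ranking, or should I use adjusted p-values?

Ask the kennel for its stool records before using either. At that dextrose level dogs can develop diarrhea, probably because the sugar holds water in the bowel. Dozens of taxa can shift while pH climbs and fatty acids drop. Both rankings would then give you a panel for diarrhea. Not every lab sees the same thing, so work through your own data as follows.

1. Make a table by diet of stool score, fecal dry matter, intake and weight change. You want 3.5–4 on a scale running from liquid (1) to hard (5). Ordinary fecal output proves little, as runny stool escapes collection.

2. If the zero-starch diet caused diarrhea, record that as the likely reason it differs and select targets using only the tolerated diets. This choice matters most. If its stools were normal, the concern fades. If the records are gone, diarrhea stays a likely explanation and I would not buy primers on that contrast.

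3. Unpool the tapioca groups and test every pair of diets. Be suspicious of a taxon that is level across tapioca diets and changes only with dextrose.

4. Look for taxa that track resistant starch measured in the finished foods. Bear in mind that ground samples may not predict colonic delivery, and glucose-based assays may read dextrose as starch.

5. Cross-check candidates against fatty acids, dividing wet concentration by the dry matter fraction. This adjustment does not make diarrheic samples usable as controls.

6. Do not validate the panel against Shannon diversity alone, which can be higher in dogs with diarrhea.

You may end up with no targets. At low inclusion, tolerated diets can differ fourfold in resistant starch with hardly any change in microbiota or total fatty acids. That would not prove the ingredient useless. It would call for a wider dose range and a pregelatinized starch control that you first pilot for tolerance.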